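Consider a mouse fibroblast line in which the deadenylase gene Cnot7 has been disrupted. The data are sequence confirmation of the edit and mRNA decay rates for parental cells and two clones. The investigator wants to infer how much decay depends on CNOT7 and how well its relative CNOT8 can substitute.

Let T and P be the parental amounts of target and paralog, and let a and b be their activities per unit protein. In a simple additive model, parental activity is aT + bP. Editing removes T and leaves the paralog at a level Q, so:

Fraction of activity remaining = bQ / (aT + bP).

The usual reading assumes that T and P exceed zero and that Q equals P. Genotyping establishes none of this. If T is zero, deletion changes nothing, however capable the protein. If P and Q are zero, nothing remains, however well the paralog could substitute. Such gaps occur: wild-type HAP1 can lack FASTKD2, though this varies among laboratories, so test your own cells.

First, therefore, measure both genes in the parent by RT-PCR and immunoblot against an expressing line. If T is absent, change lines. If P is absent, restore it in parent and knockout, where a smaller knockout effect supports compensation. Finally, measure Q in each clone, since it can rise or fall, and check that rescue returns it to P.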